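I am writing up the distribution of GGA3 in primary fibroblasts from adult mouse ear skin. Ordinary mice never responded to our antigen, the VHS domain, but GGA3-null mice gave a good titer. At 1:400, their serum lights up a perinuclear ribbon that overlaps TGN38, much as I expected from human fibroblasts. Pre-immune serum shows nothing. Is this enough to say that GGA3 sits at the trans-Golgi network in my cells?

Your cells are mouse dermal fibroblasts, which, unlike human fibroblasts, have little or no detectable GGA3. They do express plenty of GGA1, also at the trans-Golgi network. GGA3-null mice can produce antibodies that recognize their own GGA1, so your ribbon may well be that protein. Neither TGN38 overlap nor a bleed taken before immunization distinguishes the two.

Run 25 µg of your fibroblast lysate next to mouse brain and probe for all three GGAs, adjusting purified standards from an initial 2–8 ng to cover your signals. In brain, a band that survives GGA3 deletion, fades in GGA1 heterozygotes and is missing in GGA1 nulls is GGA1.

Blots cannot prove complete absence or predict binding after fixation, so also stain wild-type, GGA3-null and GGA1-null fibroblasts together. A ribbon that remains without GGA3 is not GGA3. If GGA1 is responsible, try adsorption against purified GGA1, then revalidate in cells with detectable GGA3.

At present, you can report trans-Golgi labeling by the antiserum, possibly representing GGA1, but no location for GGA3.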